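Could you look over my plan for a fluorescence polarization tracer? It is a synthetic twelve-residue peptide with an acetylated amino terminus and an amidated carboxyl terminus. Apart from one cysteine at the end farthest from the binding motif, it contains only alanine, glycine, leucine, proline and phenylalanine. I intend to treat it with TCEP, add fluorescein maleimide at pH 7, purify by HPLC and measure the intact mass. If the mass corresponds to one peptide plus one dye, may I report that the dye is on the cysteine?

Most people would reduce with TCEP, label, purify and accept the intact mass, and for your peptide that is the right approach.

That reasoning becomes unsafe when a molecule offers the dye somewhere else to go. An engineered protein cysteine can remain in a disulfide dimer after TCEP, while long exposure to excess maleimide labels lysines and the free amino terminus. One dye per protein then leaves the position open, and DTT reduction, a nonreducing gel and peptide mapping are called for.

Your amino terminus is acetylated, and the peptide has no lysine or other reactive side chain besides the cysteine. Any dimer that persisted would simply stay unlabeled, lowering the yield and showing a different mass.

Use about one equivalent of TCEP, then add a modest excess of dye and react for around two hours in the dark. Separate the product from free dye and unlabeled peptide by HPLC. Check for the peptide mass plus one dye, allowing an extra 18 Da for ring hydrolysis. Report that fraction as cysteine-labeled and use it as your tracer.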